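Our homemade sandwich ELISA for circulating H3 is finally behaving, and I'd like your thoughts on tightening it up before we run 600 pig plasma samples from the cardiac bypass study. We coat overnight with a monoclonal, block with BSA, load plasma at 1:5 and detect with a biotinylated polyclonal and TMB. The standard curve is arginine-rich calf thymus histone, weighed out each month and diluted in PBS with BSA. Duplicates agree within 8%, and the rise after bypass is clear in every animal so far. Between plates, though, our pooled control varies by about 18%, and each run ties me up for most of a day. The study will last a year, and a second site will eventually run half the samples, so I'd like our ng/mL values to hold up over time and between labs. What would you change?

I'd change the standard first. Arginine-rich histone can be mostly H4, H2A and H2B, with H3 only a minor component. Counting the whole powder as H3 inflates your ng/mL values, perhaps severalfold depending on your lot, though the rise after bypass still stands. Monthly weighing also adds error from moisture and salt, so your scale can shift with each preparation.

1. Buy one lot of quantified recombinant H3, enough for both sites, and store single-use aliquots in carrier protein at −80°C. Recombinant nucleosomes are better if your antibodies detect them, since much circulating H3 is DNA-bound. Run old and new standards together on three plates, and convert your existing results if the curves are parallel. Until then, report them as mixed core histone equivalents, with the lot number.
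2. Match the matrix by diluting standards in 20% low-H3 pig plasma. Check for 80 to 120% spike recovery and parallel dilution, including post-bypass samples, because heparin and protamine can alter recovery.
3. Reserve single antibody and conjugate lots. Coat and block plates in batches, then stabilize, dry and store them with desiccant at 4°C, checking them against fresh plates. This cuts both variation and daily work.
4. Fix the incubation temperatures and TMB timing, and run frozen low, medium and high controls on every plate, aiming for a CV below 15%.
5. Keep each animal's time course on one plate, and balance treatment groups across plates and sites.

Before the second site starts, have both labs measure 20 to 30 blinded samples. If they disagree despite shared reagents, shipping everything to one lab is reasonable, as 600 samples in duplicate need only about 17 plates.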